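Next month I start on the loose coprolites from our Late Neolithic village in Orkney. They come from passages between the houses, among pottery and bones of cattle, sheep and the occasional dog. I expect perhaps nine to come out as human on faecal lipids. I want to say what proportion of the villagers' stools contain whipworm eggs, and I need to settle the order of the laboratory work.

My proportion only means something if those nine stools came from people. There were dogs in this village, and at British settlements of this age a coprolite can read as human by lipids while holding plenty of dog DNA and hardly any human DNA. Appearance won't reassure me, so host DNA has to come before the tally.

I'll send the core of each candidate for shotgun sequencing, roughly 2–4 million reads to begin with, together with the soil beside it and an extraction blank. For each I need dog counts, human counts and the damage patterns of both.

I can keep a specimen confidently if its human reads are damaged and dog reads are scarce. If the dog reads lack damage, or the blank has as many, I'll suspect contamination. If the soil is just as rich in them, the producer stays unresolved. Anything with too little host DNA gets marked as attributed by lipids only.

Damaged dog reads far exceeding the human reads and the controls would point towards a dog, though someone could have eaten dog meat. I'll list those specimens as possibly canine, give both findings and remove them from the numerator and the denominator.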